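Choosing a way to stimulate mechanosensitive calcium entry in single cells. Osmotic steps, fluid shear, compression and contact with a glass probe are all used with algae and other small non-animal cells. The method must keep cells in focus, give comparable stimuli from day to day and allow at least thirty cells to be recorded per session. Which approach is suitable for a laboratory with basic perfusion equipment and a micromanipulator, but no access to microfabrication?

Hypo-osmotic steps delivered by perfusion fit these requirements best. The stimulus is set by solutions you can check with an osmometer, and a whole field is treated at once, so thirty cells takes only a few chambers. The limitation is that swelling is not purely mechanical, so confirm key findings with a second method.

Attach cells to coverslips coated with 0.01% poly-L-lysine for 10 to 20 minutes, using a commercial channel slide or a chamber of 100 µl or less. Equilibrate them for 30 to 60 minutes in buffer containing 100 mM sorbitol and 0.3 to 1 mM calcium, then switch to the same buffer with 75, 50 or no sorbitol. This keeps the ions constant, which dilution with water would not. Some cells need larger steps. For Chlamydomonas, go close to water: after an hour in buffer with 100 mM sucrose, switch to tenfold-diluted, sucrose-free buffer with calcium and pH matched. Use a walled strain of this alga, or run one alongside, since wall-deficient strains may not respond to this step, for reasons that are unclear.

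Perfuse continuously at 0.5 to 1 ml per minute, with the valve close to the chamber and reservoirs at equal heights to avoid focus jumps. Record one minute of baseline and three minutes of response at 5 to 10 frames per second. Use a fresh chamber for each step because cells adapt, and repeat on at least three independent cultures. Check exchange time with fluorescein each day, since a slower step can give a weaker response.

Include a switch between identical solutions to detect flow responses, and a step in calcium-free buffer with briefly applied EGTA to test dependence on external calcium. A ratiometric indicator or reference dye corrects for volume changes.

Fluid shear is the better choice for flagellar or flow sensing, and is reproducible with a syringe pump and commercial channel, although cells may detach. A glass probe is best for local touch and makes a good confirmation on about ten cells, but thirty per session is demanding, and consistent indentation really needs a piezo drive. I would skip compression, which shifts focus and is hard to standardise with your equipment.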